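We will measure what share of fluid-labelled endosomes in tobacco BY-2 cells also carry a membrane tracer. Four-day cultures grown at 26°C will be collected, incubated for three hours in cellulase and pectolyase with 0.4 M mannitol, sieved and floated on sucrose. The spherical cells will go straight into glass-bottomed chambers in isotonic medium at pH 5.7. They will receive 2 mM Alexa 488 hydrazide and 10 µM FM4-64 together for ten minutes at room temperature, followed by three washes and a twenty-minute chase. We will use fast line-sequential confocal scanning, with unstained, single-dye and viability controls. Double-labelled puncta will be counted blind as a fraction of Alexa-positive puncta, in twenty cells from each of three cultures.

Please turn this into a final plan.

The optical side of this plan is sound. Fast line-sequential scanning leaves little time for an endosome to move between channels, the single-dye samples reveal bleed-through, and unstained protoplasts cover any autofluorescence caused by digestion. Alexa 488 has FM4-64 beside it only in the experimental sample, so quenching could escape the single-dye controls. However, energy transfer reaches only a few nanometres from the membrane, and most of the lumen should be unaffected. Damaged cells will flood with hydrazide and be easy to recognise.

The weaker point is the handling. These cells are fresh protoplasts, selected for buoyancy, and nothing holds them to the glass. Carried-over sucrose could slow their settling further. Three washes are likely to remove many of them, and those left may drift during imaging. Washing timidly to save them is no solution, since even a hundredfold dilution leaves 20 µM Alexa around very faint puncta. Unstained or viability samples could look perfectly healthy without revealing either problem. How much will be lost is uncertain, but poor retention seems the likeliest way to waste a preparation.

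The two tracers also differ in detectability. A small vesicle holds few hydrazide molecules, whereas FM4-64 concentrates in its membrane, so many puncta will probably be red only. Using Alexa-positive puncta as the denominator already accommodates that. The result will describe detectable fluid-labelled compartments in protoplasts after this chase, and need not hold for walled cells.

Keep the labelling, controls and blind counting, but change the transfer into the chambers. Dilute the floated band in isotonic mannitol medium, pellet at about 100 × g for five minutes, and let the resuspended cells settle for twenty minutes on poly-L-lysine-coated glass, treating the controls identically. Then pulse, wash without draining the chamber, and chase as proposed, reporting one double-labelled fraction for each of the three cultures.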